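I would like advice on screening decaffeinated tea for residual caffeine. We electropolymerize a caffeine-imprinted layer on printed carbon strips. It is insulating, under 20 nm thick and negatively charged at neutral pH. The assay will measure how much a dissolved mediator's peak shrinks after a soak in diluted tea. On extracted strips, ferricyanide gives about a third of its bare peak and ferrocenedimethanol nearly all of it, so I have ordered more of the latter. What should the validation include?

Begin by going back to ferricyanide. Caffeine can only shrink the peak if the emptied layer still limits the mediator's reaction. Your ferrocenedimethanol behaves almost as though the layer were gone, so it will probably miss binding. Ferricyanide is measurable yet still hindered, which is what this assay needs. Even complete blocking before extraction would not favour ferrocenedimethanol, because extraction thins the layer and opens pores.

This preference comes from a single polymer and template, so check it on your strips. Make imprinted and non-imprinted sets identically, and read each mediator bare, coated, extracted (I₀) and after caffeine exposure (I). For ferricyanide, use 10 mM in pH 7.4 phosphate buffer. Soak in stirred, mediator-free sample until the response levels off, trying 30 minutes first, and rinse with the same volume of water before and afterwards. Decide by S = (I₀ − I)/I₀ and its excess over the control.

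Then calibrate both sets against log concentration, with a new strip each time. Nearly equal slopes suggest that much of the response is nonspecific. Finish with blank soaks, spiked tea, theobromine and theophylline.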